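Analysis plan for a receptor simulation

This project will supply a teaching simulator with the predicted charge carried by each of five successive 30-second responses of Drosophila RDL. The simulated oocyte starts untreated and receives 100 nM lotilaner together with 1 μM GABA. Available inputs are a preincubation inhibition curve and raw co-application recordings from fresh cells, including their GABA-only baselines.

Scaling control charge by the inhibition curve would predict a loss on pulse one, where a gain is expected, and would exaggerate the block that follows. Lotilaner initially potentiates under these conditions, with a first peak near 130% of control and later peaks near 70%. Adding a binding delay cannot reproduce this.

We will therefore integrate each co-application pulse separately, never pooling successive pulses, and check simulated peak and end currents against 100 × test current / corresponding last control current. Because the evidence is narrow, other concentrations or receptors will require new recordings.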